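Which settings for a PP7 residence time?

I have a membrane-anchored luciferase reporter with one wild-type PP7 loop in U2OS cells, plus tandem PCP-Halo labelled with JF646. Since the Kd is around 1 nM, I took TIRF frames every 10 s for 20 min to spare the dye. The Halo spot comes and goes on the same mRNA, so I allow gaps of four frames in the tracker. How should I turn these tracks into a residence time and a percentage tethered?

Your 10 s interval exceeds a typical visit, which lasts about 3.6 s in cells despite that Kd. The returning spot is usually another molecule, so closing gaps inflates residence time.

Reshoot with about 1 nM ligand and 100 ms exposures every 0.3 s, then fit on-times with minimal bridging. Signal loss on a visible RNA means dissociation if laser power barely changes dwell and a weaker loop shortens it.

For percentage tethered, separately use 100 nM ligand and 2 s frames for 5 min, counting mRNAs with any colocalisation of at least 8 s. Keep that cutoff out of the dwell fit.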